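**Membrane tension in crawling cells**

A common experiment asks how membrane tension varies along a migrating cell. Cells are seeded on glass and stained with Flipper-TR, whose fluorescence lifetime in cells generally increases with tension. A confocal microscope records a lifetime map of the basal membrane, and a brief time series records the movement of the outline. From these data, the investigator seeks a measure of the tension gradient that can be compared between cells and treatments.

Two signals overlap in such a map, and they are distinguished by shape. The first is a rim of high lifetime that fades within about 1–2 µm of the outline. It occurs even at retracting edges and after actin arrest. It probably arises because the section there includes unadhered membrane, which reads about 0.25 ns higher than adhered membrane. The second is the protrusion-driven gradient, a roughly linear fall of about 0.2 ns spread over 10 µm or more. Subtracting an interior value from an edge value adds the two together, and the rim may contribute as much as the gradient.

The gradient is therefore measured beyond the rim.

1. Identify front and rear sectors by how the edges move.
2. Average lifetime in 0.5 µm bins by distance d from the nearest edge.
3. Locate where the pooled rear profile becomes flat, and exclude that width from both sectors. Begin with 2–3 µm.
4. Fit each front profile to τ(d) = a − G·d, ending at 10–12 µm, or earlier if pooled profiles plateau. Hold this window constant across conditions.
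5. Report G. Persistently migrating cells typically give 0.01–0.02 ns/µm.

When front–rear asymmetry is wanted, subtract the mean lifetimes of matched regions 10 µm deep at the two ends. Both contain the rim, which approximately cancels. Weakly polarized cells will show little difference.

The windows come from profile shapes and lack formal validation. Verify that the rear slope is close to zero and that G withstands moving the cutoff 1 µm inward. Actin arrest with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide should leave only the rim.

The correction is imperfect in thin lamellipodia, where both membranes may contribute farther inward. The upper–lower offset has been seen on glass and silicone but not on hydrogels, and should be measured on the substrate in use.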